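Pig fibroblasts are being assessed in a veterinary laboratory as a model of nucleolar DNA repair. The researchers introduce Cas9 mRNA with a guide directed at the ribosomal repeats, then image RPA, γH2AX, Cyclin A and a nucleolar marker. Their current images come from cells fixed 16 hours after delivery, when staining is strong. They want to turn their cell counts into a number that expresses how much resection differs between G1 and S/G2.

The right number follows from how a cell becomes positive. The nuclease must first be made and cut its target. The ends must then be resected far enough to bind visible RPA. Meanwhile, accurately repaired sites can be cut again, so later fixation can also mean longer damage.

Suppose cutting begins at time c, and RPA becomes visible after a further delay s in S/G2 or g in G1. For each group, define:

F(t) = RPA-positive damaged cells / all damaged cells at time t.

The contrast is D(t) = F(t) in S/G2 − F(t) in G1.

If g exceeds s, there are three periods. Before c + s, neither group is positive and D is near zero. Between c + s and c + g, D grows. After c + g, G1 catches up and D can return toward zero. A small D at 16 hours is therefore compatible with either strong early dependence or none, however often it is replicated.

The procedure must locate the middle period.

1. Fix at 0, 1, 2, 4 and 6 hours, adding later samples if cutting starts slowly.
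2. Separate cells by Cyclin A, and verify comparable early γH2AX and, ideally, Cas9 staining. This tests the assumption that both groups share c.
3. Count internal and peripheral nucleolar RPA foci, with a threshold from catalytically dead Cas9.
4. Check that CtIP depletion reduces the signal and that RPA2 Ser4/Ser8 phosphorylation accompanies it.
5. Plot both F curves. Report D at the earliest time with clear damage in both groups and S/G2 RPA above background, and describe any later G1 rise separately.

For I-PpoI mRNA in human cells, the useful window is about 1 to 2 hours. For Cas9 in pig cells, it must be measured. The curves cannot reveal whether g reflects break persistence or intrinsically slow resection.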